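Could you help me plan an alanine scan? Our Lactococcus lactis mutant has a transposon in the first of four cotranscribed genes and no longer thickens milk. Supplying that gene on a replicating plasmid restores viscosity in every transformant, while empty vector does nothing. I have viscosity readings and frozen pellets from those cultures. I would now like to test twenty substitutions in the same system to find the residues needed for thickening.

First establish that viscosity reports on this gene. Your plasmid could recombine with the chromosome and reactivate downstream genes silenced by the transposon, making inactive variants look functional. How often this happens is unknown, but every transformant can be affected, and empty vector lacks the shared sequence needed to reveal it.

Run downstream RT-qPCR on your pellets alongside wild type and mutant. Test rescued clones for integration by vector-to-chromosome PCR, and for repair with primers outside the cloned region. If downstream genes stay silent, start scanning. If expression returns, first repeat the rescue in an unmarked in-frame deletion.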